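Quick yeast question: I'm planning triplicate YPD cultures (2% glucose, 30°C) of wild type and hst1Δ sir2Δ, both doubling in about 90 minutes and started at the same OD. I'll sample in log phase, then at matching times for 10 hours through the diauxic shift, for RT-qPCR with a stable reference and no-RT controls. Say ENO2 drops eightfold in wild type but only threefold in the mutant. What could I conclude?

You could conclude that Hst1 and Sir2, individually or together, are needed for the full fall in ENO2 mRNA across the diauxic shift, assuming your triplicates agree. The mutant still drops threefold, so part of the response happens without them.

The mutant retains about a third of its log-phase level, against an eighth in wild type. That is a roughly 2.7-fold difference, or about 1.4 PCR cycles, which triplicate cultures with a stable reference should resolve. Your no-RT controls cover genomic DNA contamination.

My first thought with clock-matched samples was whether the mutant might simply run out of glucose later, and so look less repressed. That would need a substantial difference in growth or glucose use. Your strains start at the same OD in the same medium and double at the same rate, so they should reach the shift at about the same time. You're also following a ten-hour course, in which a small lag would appear as a displaced curve that catches up. I wouldn't expect timing to account for a sustained gap.

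Plot both strains relative to the wild-type log-phase sample, so that starting levels and the later decline are both visible. Describe the result as impaired downregulation of ENO2 in the double mutant. If you later want to divide the effect between the two enzymes or show direct action at the gene, single mutants and ChIP are the next steps.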